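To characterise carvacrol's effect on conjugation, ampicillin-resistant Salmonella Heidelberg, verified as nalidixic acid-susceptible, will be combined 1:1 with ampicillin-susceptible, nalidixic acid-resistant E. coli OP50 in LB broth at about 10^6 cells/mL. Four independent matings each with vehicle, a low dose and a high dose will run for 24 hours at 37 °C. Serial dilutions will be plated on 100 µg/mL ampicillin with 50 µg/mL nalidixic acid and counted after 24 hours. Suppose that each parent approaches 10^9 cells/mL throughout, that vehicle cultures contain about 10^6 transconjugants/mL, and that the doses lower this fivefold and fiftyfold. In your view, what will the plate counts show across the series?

The counts should follow the transconjugants, at about 10^6/mL with vehicle, 2 × 10^5/mL at the low dose and 2 × 10^4/mL at the high dose.

Spontaneous mutants could also grow on the double selection, and enough of them would create a floor that flattened the dose response. The likeliest source is Salmonella acquiring nalidixic acid resistance, at a rough frequency of 10^-9 to 10^-8. With 10^9 donors/mL, that gives about 1 to 10 mutants/mL. Even a culture with ten times the upper estimate would contribute only 0.5% of the lowest expected count. OP50 is still less likely to reach resistance to 100 µg/mL ampicillin in one step. Parental densities are also similar across treatments, so this small background is shared.

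The plates should therefore show the fivefold and fiftyfold reductions. Spreading 100 µL should give roughly 100 colonies at the 10^-3 dilution for vehicle, 200 at 10^-2 for the low dose, and 20 at 10^-2 or 200 at 10^-1 for the high dose.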